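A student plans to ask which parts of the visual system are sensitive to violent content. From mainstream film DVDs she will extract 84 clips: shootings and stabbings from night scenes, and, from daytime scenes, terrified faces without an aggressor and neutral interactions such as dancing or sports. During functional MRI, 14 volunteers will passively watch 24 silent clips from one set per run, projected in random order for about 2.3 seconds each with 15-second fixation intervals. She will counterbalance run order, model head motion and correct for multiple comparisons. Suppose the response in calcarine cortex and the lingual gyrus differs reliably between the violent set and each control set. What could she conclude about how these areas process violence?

All the violent clips come from night scenes, while both control sets come from daytime scenes. Calcarine cortex and the lingual gyrus contain early visual areas that respond strongly to contrast, spatial detail and changes in luminance, all of which differ between night and day footage. Lighting alone could therefore produce a reliable difference against both controls. Counterbalancing, motion modelling and statistical correction cannot remove it.

She could conclude that these areas respond differently to the clip sets, but could not attribute that to violence. To test her question, she needs violent and nonviolent clips from both night and day, ideally from the same films and matched for luminance, contrast and motion.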